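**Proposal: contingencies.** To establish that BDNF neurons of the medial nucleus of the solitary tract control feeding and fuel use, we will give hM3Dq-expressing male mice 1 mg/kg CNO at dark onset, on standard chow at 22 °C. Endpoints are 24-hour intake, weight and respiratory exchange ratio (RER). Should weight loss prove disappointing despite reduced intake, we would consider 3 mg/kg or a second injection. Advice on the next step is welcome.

**Review.** Both fallbacks assume that more stimulation yields more of the same response. That holds only while the organism stays in one physiological state. Beyond some level, a stimulus can recruit a body-wide reaction that inflates some endpoints and works against others.

Your starting dose may already be past that level. In this population, 1 mg/kg can reduce body temperature and energy expenditure, probably through entry into a torpor-like state. A mouse in that state eats little and has a low RER, but it also saves energy, which could limit weight loss. Escalating risks making the intake and RER figures more striking while making them poorer evidence of specific control.

The next step should be downwards, and I would take it before the main experiment. Set 0.03, 0.1 and 0.3 mg/kg alongside vehicle and your present dose. Add body temperature just before injection and after 2 and 24 hours, and inspect expenditure hour by hour, since your daily endpoints could miss a short suppression. Around 0.03 mg/kg, these neurons can reduce intake, weight and RER with no detectable change in temperature or expenditure. Adopt the lowest dose that behaves that way in your preparation, even if its effects are modest, and present any dose that cools or slows the animals as a separate result.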